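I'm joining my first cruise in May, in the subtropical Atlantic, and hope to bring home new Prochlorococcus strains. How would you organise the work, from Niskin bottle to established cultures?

I'd start many small enrichments at sea and purify them ashore. Before sailing, acid-wash polycarbonate tubes, prepare sterile nutrients, and arrange permits and a lit incubator.

At several stations, sample the mixed layer and deep chlorophyll maximum to catch both high-light and low-light types. Keep the water shaded and promptly gravity filter it through two stacked 0.6 µm polycarbonate filters to remove most Synechococcus and grazers. Try 0.8 µm too for the larger deep cells.

To 20 mL portions, add roughly 20 to 50 µM ammonium, 2 to 3 µM phosphate and one tenth of the Pro99 trace metals, with 50 µM pyruvate in half to scavenge peroxide. Incubate near collection temperature on a day/night cycle, at about 20 to 40 µmol photons/m²/s for surface samples and 5 to 10 for deep ones. Bring home plenty of filtered seawater, and carry cultures insulated, never chilled.

Ashore, check weekly by flow cytometry, since growth is invisible at first. Transfer growing tubes 1:5, easing towards full Pro99, and keep apparent blanks for three months. Once stable, freeze backups in liquid nitrogen with 7.5% DMSO and purify by dilution to extinction in ProMM. Allow six to twelve months overall.

If purification fails, spot about one cell per drop onto a 0.2 µm filter over soft agarose containing helper bacteria such as Alteromonas, and dry the spots completely. The helpers provide chemical support, while contaminants can't swim to the colonies. Only some Prochlorococcus strains grow this way, so test undiluted spots first.

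If there's a cytometer aboard, also dilute to extinction directly, which catches strains that enrichments lose.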